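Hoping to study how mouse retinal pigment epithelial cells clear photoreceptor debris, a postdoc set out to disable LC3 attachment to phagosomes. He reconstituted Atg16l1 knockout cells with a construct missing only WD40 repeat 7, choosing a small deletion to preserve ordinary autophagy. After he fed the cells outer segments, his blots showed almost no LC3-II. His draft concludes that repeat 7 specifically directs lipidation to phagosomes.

That conclusion would mistake a probable general failure for a phagosome-specific one. Removing one repeat breaks the propeller, which can abolish canonical lipidation and block FIP200 binding at its intact site. Whole-domain deletion is gentler, but can still delay autophagy by hours and reduce basal turnover. He should use K490A, alongside knockout cells and expression-matched full-length and domain-deleted controls. He should measure bafilomycin-sensitive LC3-II after 0, 1, 3, 6 and 12 hours of starvation, and compare untreated protein degradation directly. This pattern comes from HeLa cells and reports conflict, so he must check it in his own.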